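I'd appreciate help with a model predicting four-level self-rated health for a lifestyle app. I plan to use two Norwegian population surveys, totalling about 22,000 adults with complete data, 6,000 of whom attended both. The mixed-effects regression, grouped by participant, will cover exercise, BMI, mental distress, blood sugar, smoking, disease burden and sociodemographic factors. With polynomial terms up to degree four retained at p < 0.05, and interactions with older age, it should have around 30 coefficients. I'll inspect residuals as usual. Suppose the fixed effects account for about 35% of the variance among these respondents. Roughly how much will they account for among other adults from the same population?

The signal begins as a person's sense of health and is compressed into four categories. Detail is lost there, and more is lost through imperfect reporting of exercise, smoking and distress. Those losses are already reflected in the 35% and will be similar for new adults measured in the same way.

The model then divides the variation among fixed effects, participant intercepts and residuals. The intercepts stay behind when predicting for strangers, but the quoted figure uses only fixed effects, so it takes no credit for them.

During fitting, some noise passes into the coefficients and will not carry over. The expected gap between fitted and new-sample performance is roughly twice the number of coefficients divided by the sample size, multiplied by the unexplained fraction. Counting each person only once gives 2 × 30 / 22,000 × 0.65, or about 0.2 percentage points. Selecting terms at p < 0.05 adds some optimism, but even charging for 100 candidate terms gives only about 0.6 points. Losing five points would take many hundreds of coefficients. Quartic curves can misbehave at extreme BMI or blood sugar, which justifies restricting app inputs to well-supported ranges, but few people from the same population will fall outside them.

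Finally, nonattenders and people with incomplete records never reach the model. They may be somewhat less healthy, but a large change in explained variance would require substantially different relationships or spread among them, and nothing given suggests that.

The fixed effects should account for about 34–35% of the variance among other adults from the same population, measured comparably. With over 700 people per coefficient, overfitting is negligible.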